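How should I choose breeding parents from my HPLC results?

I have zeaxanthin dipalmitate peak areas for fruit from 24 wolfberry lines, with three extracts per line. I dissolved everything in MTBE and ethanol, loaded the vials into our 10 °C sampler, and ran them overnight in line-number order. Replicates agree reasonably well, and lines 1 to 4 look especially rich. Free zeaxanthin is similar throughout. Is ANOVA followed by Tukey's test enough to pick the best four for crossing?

A ranking of these areas could simply select the lines you injected first. At 10 °C, this diester can lose roughly a tenth of its signal per hour, even with MTBE present. Neighboring replicates wait similar times, so their agreement offers little reassurance. Crystallization is the likely cause, though it is unproven and the rate will vary.

Bring a late vial to room temperature, mix it, and reinject. If the diester rises while free zeaxanthin stays put, that supports precipitation.

Then repeat the measurements:

1. Set the sampler to 20 °C. This is the change that matters most.
2. Control oxidation by extracting with 0.1–0.2% butylated hydroxytoluene.
3. Just before running, dissolve each dried extract in one volume of MTBE, add two of ethanol, and filter.
4. First inject your richest extract hourly for the length of a batch. Regress area on hours, and calculate percent drift per hour as 100 × slope / intercept. Dilute and retest if it still falls.
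5. Run the lines in random order.

Apply your ANOVA to those new values before choosing parents.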